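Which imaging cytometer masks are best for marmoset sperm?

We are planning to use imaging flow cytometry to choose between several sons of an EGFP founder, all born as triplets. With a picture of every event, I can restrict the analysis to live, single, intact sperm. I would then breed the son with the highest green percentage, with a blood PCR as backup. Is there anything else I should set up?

Set up PCR on sperm DNA before working on masks. An image shows that an event is a sperm, but cannot show that it holds the transgene. In conventional cytometry, a non-carrier marmoset with a transgenic littermate can remain about one-third positive after dead cells, doublets, round cells and debris are removed. That can put him well ahead of a founder who transmits. I wouldn't count on a camera to solve this.

Your backup could agree with the wrong answer, too. Littermates trade blood stem cells before birth, so such a male routinely tests positive in blood and in untreated skin.

1. Amplify the transgene from each son's sperm DNA, including a host gene, a wild-type sample and diluted carrier DNA.
2. Grow his skin fibroblasts, freeze and thaw them, and culture them again for a minimum of 5 days. Test for the transgene and beta-actin.
3. If you still want images, use the same ejaculate, gated against two or three wild-type males with no transgenic littermate.

Breed a son who is positive at steps 1 and 2, however dim his sperm.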